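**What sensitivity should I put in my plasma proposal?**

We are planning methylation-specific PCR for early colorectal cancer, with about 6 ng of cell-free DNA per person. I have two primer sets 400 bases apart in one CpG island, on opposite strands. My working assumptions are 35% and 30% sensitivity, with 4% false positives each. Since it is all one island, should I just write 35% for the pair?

**Best answer**

I would write about 49%, provisionally. Your targets mostly lie on separate plasma fragments, and bisulfite makes each strand its own template. With so few tumor molecules, one assay can receive a template when the other gets none, however uniformly methylated the tumor is.

Begin as though they were independent: U = 0.35 + 0.30 − 0.35 × 0.30 = 0.545. Both depend on how much the tumor sheds, so trim the gain over the better rate, M, using M + 0.7(U − M). That gives 0.49. Applied to controls, it raises your false positives from 4% to nearly 7%.

Use short amplicons, run both on everyone, and accept either as positive. Score the island once, using the stronger signal.

The 0.7 is borrowed from limited urine work and varies widely between pairs. Pilot real plasma, measure the single rates and combined rate C, and replace it with (C − M)/(U − M), bootstrapping patients for an interval. Keep both sets if the gain warrants the false positives, and recheck any panel cutoff.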